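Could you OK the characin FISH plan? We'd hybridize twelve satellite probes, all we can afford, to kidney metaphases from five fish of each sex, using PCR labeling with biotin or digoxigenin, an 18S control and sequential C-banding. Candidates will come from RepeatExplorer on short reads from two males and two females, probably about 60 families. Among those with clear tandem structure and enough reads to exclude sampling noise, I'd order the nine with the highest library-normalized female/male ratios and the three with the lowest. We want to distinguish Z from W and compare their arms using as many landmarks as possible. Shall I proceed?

Suppose the nine female-biased probes light up W beautifully and leave Z nearly blank. That would look like extensive divergence between their arms. But would chromosomes that still shared many satellites look any different? They might not, because the ranking favours the families in which they differ most.

A satellite equally abundant on Z and W has a female/male ratio of one. A Z-specific family approaches one half, and a W-amplified family exceeds one. Taking both extremes therefore helps identify the chromosomes while discarding the evenly shared families that could align their arms. Some W-amplified satellites may retain a visible Z site, but nothing in the selection ensures it. The 18S probe might supply one anchor, and C-bands cannot establish sequence correspondence.

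What if several probes instead mark neither sex chromosome? With two fish per sex, individual variation in autosomal arrays can produce extreme ratios. Your read threshold excludes counting noise, but those would be real differences between fish. Failed hybridization is less worrying, since 18S and any autosomal signals would show that the procedure worked, and five fish per sex should expose inconsistent patterns.

Would the middle of the ranking do better? It also contains ordinary autosomal families, and ratios cannot separate these from shared sex-linked ones. Some picks will miss. Still, a ninth W marker probably adds little, whereas even two shared sites would begin to orient the comparison. That seems worth a few probes, especially if you keep some money back.

I would change the order before proceeding. Start with three strongly female-biased families, two with ratios consistently near one half, and four abundant, clearly tandem families near one. Hybridize those nine to one female and one male before buying the last three. If the balanced families give sites on both Z and W, spend the remainder on that class. If they are all autosomal, spend it on moderately female-biased families with substantial male abundance, which could retain Z sites. Then map the panel across all ten fish.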